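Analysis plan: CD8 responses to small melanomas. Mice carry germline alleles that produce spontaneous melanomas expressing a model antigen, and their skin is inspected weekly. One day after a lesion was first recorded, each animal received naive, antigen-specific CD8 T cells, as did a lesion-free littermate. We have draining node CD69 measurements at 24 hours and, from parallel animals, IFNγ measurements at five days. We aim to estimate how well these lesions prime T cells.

We will compare lesion-bearing mice directly with their littermates, taking the next-day transfer at face value. Such timing misleads when it follows tumor injection, because dying inoculum probably stimulates IFNγ responses that established nodules cannot. These tumors arose spontaneously, so there is no inoculum and no reason to add a delayed transfer.

For each readout, we will report the difference in the percentage of positive donor cells, with a confidence interval and the mouse as the unit. Because priming results vary across laboratories and models, we will check both readouts before stating whether recognition leads to function here.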